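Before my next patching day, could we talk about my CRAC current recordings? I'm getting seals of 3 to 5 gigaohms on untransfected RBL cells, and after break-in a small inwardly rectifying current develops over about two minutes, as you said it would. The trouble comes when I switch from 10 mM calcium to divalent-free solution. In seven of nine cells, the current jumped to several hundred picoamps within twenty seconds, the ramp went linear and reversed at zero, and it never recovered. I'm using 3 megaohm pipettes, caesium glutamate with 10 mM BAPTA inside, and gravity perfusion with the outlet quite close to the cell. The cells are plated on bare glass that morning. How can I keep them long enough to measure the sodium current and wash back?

A large linear current reversing at zero is leak, so you're most likely losing the seal. Divalent-free (DVF) solution weakens both seals and adhesion, and nearby flow makes that worse. Sodium CRAC current should stay inwardly rectifying and reverse near +50 mV.

1. Plate on poly-L-lysine coverslips the night before, and choose firmly attached cells.
2. Move the outlet back a few hundred microns, slow the flow to about 0.5 mL/min, match reservoir heights and clear bubbles. First switch between two lines containing calcium solution. If that causes leak, the problem is mechanical.
3. Limit DVF to 10 to 15 seconds initially, with a minute in calcium between applications. Sodium current peaks soon after exchange and then depotentiates, so ramps every second should catch it.
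4. Hold at 0 mV and use brief ramps, trimming them to ±80 mV if necessary.
5. If only DVF causes leak, check its pH after adding chelator and match its osmolarity to the bath.

Include about 8 mM MgCl₂ in the pipette if you don't already. Otherwise TRPM7 develops and also gives a large, nearly linear current in DVF, although that should reverse on washback.

If seals still fail, try 4 to 5 megaohm fire-polished pipettes, and accept only cells whose current returns near baseline in calcium.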